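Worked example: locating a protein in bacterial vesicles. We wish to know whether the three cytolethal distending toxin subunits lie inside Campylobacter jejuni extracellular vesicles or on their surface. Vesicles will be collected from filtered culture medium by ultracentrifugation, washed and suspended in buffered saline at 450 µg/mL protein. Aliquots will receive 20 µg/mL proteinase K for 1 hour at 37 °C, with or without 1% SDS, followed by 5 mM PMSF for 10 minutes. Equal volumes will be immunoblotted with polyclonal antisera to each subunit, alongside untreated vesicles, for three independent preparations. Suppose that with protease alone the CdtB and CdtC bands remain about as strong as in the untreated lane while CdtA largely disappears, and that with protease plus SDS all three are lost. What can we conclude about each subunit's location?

The obvious reading is that CdtB and CdtC are sheltered within the vesicles, while most CdtA is exposed on the outside. Proteinase K cannot cross an intact membrane, so it removes accessible proteins and reaches enclosed ones only after detergent dissolves the barrier. Loss of all three bands with SDS shows that each can be digested, and PMSF limits further digestion while the samples are prepared for the gel.

This reading could be undone if the protease itself ruptured the vesicles, allowing an internal CdtA to be digested and mistaken for a surface protein. That would require most of the CdtA-containing vesicles to open, which should expose their CdtB and CdtC too. Yet those bands remain about as strong as in the untreated lane, in the very aliquots that lose CdtA. They serve as an internal check on vesicle integrity. Rupture is also unlikely on chemical grounds, since proteinase K cleaves peptide bonds and leaves the lipid bilayer standing. Widespread breakage therefore does not account for this pattern.

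Because the antisera are polyclonal, disappearance of CdtA also points to substantial digestion, rather than the clipping of a single epitope. Its recovery with washed vesicles supports its association with them.

The straightforward interpretation holds: CdtB and CdtC are inside the vesicles, protected by the membrane, and CdtA is predominantly exposed on their outer surface.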